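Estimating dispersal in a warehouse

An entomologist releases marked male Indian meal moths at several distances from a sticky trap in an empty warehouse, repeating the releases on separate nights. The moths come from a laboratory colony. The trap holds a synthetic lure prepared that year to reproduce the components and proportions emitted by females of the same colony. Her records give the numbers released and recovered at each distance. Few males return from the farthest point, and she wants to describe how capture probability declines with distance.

Sparse catches sometimes indicate an unsuitable bait. This happens when a lure represents one population but is used on another that produces a different pheromone blend. The remedy is then to profile the target insects and test matching blends, including ones that lack the traditional main component.

Here, however, the lure reproduces the signal of the very colony that supplied the males. There is no second population whose chemistry could differ, and the ordinary recapture analysis is appropriate.

For each release, divide the number recovered by the number released, and plot that proportion against distance. Fit a binomial mixed model, logit(p) = a + b × distance, with a random intercept for night. Examine the residuals for curvature and overdispersion, then report the fitted curve with confidence intervals. On a typical night, capture probability at distance d is 1 / (1 + exp(−(a + bd))).

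Low recovery from the farthest point can be read in the usual way: distant males are less likely to encounter the plume. The curve applies to this colony, trap and airflow.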